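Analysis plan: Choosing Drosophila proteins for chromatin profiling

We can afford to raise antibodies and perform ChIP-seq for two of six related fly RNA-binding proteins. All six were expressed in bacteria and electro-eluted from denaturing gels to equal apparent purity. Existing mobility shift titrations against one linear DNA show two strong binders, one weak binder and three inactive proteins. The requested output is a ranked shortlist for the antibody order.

The ranking will wait until we know whether the titrations reflect the proteins or their cargo. Denaturing purification can leave bacterial RNA attached, so a good DNA binder carrying much RNA could finish last.

For each candidate, aliquots of equal age will receive either RNases A and T1 or buffer for 30 minutes at 37°C. We will titrate the pair on one gel and score the protein amount needed to deplete free DNA. Controls will comprise probe alone, probe plus matching RNase concentrations, and each aliquot without probe. These expose shifts caused by the enzyme and bands from host DNA.

A treated sample qualifies for ranking only if it stays soluble, shows no RNA on a stained gel, and has an A260/280 around 0.5–0.7 after fragment removal. Failures will be marked unresolved, repurified by anion exchange or on-column urea washing and refolding, and retested.

The shortlist will use only qualifying samples. Evidence for masking comes from very few proteins, so we will measure it for each candidate and apply no common correction. A high rank justifies profiling but does not demonstrate chromatin binding in flies.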